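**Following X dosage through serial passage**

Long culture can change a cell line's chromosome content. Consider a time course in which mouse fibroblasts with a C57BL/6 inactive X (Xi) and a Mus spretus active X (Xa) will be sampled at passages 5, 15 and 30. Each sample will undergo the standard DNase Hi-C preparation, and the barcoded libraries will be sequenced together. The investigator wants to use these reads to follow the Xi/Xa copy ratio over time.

Count only pairs linking different chromosomes. Within-chromosome pairs raise total Xi counts by roughly 10–20% in these libraries, enough to imitate an emerging subclone. For each passage, tally the retained read ends and divide the C57BL/6-to-spretus ratio on the X by that library's genome-wide ratio. Cells with one copy of each X come within a few percent of 1.

That a real gain would register at its full size is only a bet. Plot the interchromosomal ratios, and require DNA ratios and X-paint FISH before declaring drift.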